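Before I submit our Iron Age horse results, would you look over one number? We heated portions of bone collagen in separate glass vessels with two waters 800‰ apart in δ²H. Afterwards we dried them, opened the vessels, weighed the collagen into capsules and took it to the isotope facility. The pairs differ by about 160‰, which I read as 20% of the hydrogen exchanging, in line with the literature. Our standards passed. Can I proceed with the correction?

Yes, you can. I would question 20% if it came from two hours at 60°C in an evacuated autosampler coupled to the analyser, where collagen tends to show only about 6%. However, you opened the vessels and weighed the material afterwards. That makes your method offline, so the customary 17–25% is the appropriate comparison, and your result sits within it.

Work out f = pair difference / (800α) for each horse. With the fractionation factor α equal to 1, a 160‰ difference gives 0.20, as you found. Then take one portion and its water, and calculate δexchangeable = α(δwater + 1000) − 1000. The value to report is (δtotal − f × δexchangeable) / (1 − f), where δtotal is that portion's measured δ²H.

In the manuscript, give α, the temperature, the duration and the drying and transfer steps, and say that you measured f. Fractions are inconsistent across laboratories, so verify that yours repeats in replicate pairs. Nothing you describe calls for substituting a lower one.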